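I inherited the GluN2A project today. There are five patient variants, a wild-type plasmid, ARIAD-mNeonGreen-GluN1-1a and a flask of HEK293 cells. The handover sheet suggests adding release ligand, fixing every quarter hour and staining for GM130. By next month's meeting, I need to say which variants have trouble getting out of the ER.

What would a healthy receptor look like on that schedule? Probably flat. GluN1/GluN2A can get to the plasma membrane within the hour without piling up in the Golgi, so I could not tell it from a stuck variant. I need to measure what arrives outside.

I'll transfect GluN1 and untagged GluN2A at 1:2, wait about a day, and give half the wells 1 µM ligand for 60 minutes. Then I'll fix for seven minutes in 4% paraformaldehyde, stain with anti-mNeonGreen and a red secondary without detergent, and refix.

My score will be background-subtracted red over native green per cell, relative to released wild type. I want 50 cells or more per condition across separate transfections, with logs analyzed by variant and ligand. A moderate defect might cost only a third of the signal.

Other groups' experience is inconsistent, so I'll first run both wild-type time courses, using GluN1/GluN3A at 0 and 30 minutes to show I can detect Golgi buildup. Untreated and GluN1-only wells should lack surface staining. Before blaming ER exit, I'll check steady-state expression and antibody uptake.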